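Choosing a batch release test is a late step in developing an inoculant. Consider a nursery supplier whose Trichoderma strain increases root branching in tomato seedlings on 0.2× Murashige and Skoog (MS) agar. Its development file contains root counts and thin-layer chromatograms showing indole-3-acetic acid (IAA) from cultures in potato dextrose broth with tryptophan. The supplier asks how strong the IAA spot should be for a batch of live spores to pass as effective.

The chromatograms came from rich broth, whereas the roots responded on dilute MS. A strain can produce IAA readily in the first and none detectable in the second, even with excess tryptophan, while still promoting branching. A threshold based on broth could therefore pass or reject batches for a trait unrelated to performance. Before choosing any limit, examine that link.

1. Raise the strain side by side in potato dextrose broth and agar-free tomato assay medium. After two days, transfer portions of mycelium to fresh medium with and without 10 mM tryptophan for two further days. Keep uninoculated flasks as blanks.
2. Take 30 mL of filtrate to pH 3 and partition against 15 mL of ethyl acetate, protected from light. Dry the extract and reconstitute in 50 µL. Process IAA-spiked medium to reveal losses.
3. Separate 5 µL portions and indole standards on silica using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Visualise with van Urk and Salkowski reagents (1:3) at 90°C for seven minutes.
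4. Score probable IAA only where colour and migration agree with the standard and tryptophan intensifies the spot. Position alone could tie product release to an unrelated metabolite.
5. Incubate Arabidopsis DR5::GUS seedlings with the extracts for 24 hours, and judge auxin activity from leaf and root staining against IAA and solvent controls. Avoid substituting live fungus, which can dampen the root tip signal.

If broth alone passes, the file gives no basis for an IAA threshold. Base release on viability and plant performance, and explore volatiles using divided plates with carbon dioxide controls. These qualitative assays cannot exclude traces of IAA or production triggered by roots.

If MS also passes, IAA is a candidate marker, but setting a limit requires mass spectrometry and a demonstrated relationship to performance. Either way, test in soil, where a strain that helps on agar can severely stunt plants.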